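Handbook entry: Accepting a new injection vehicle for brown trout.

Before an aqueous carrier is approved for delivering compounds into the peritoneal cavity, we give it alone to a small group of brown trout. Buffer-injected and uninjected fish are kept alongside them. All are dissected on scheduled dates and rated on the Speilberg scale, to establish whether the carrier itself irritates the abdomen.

Pigment can develop without adhesions, yet Speilberg ratings include it only at 5–6. The evidence is limited and comes from vaccinated rainbow trout, so check it in this species.

1. Rate pigment and adhesions individually as 0 (none), 1 (single), 2 (moderate) or 3 (extensive), so isolated spots count. Expose the fat under the puncture, their usual location.
2. Record distension and free fluid, and stain sections for fibrin with martius scarlet blue, because all these ratings miss both fluid and fibrin.
3. Compare with both control groups, which can also show pigment or fibrin.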